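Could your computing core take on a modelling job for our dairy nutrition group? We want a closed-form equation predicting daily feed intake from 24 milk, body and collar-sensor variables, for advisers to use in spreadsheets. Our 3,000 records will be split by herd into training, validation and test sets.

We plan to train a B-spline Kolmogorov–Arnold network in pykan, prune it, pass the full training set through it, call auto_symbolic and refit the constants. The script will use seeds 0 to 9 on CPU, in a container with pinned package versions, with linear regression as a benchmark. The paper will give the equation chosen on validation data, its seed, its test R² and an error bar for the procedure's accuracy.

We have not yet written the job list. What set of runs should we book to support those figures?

Ten seeds on one split would tell me how much the fit depends on initialization. Your error bar has a different job, since the procedure includes choosing the best of ten, and its accuracy depends on which herds land in each set. Cows in a herd share rations and management, so I expect that variation to matter. Capturing it means repeating the whole selection on different herds.

I am not worried about the same herd appearing in training and testing, because your split prevents it. Nor should auto_symbolic be fitting to a stray batch of cached activations, since you pass the full training set through first.

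I am less sure that a seed will identify an equation. In pykan, spline coefficients are set through least-squares solves, which can be poorly determined where few records fall within a grid interval. The CPU solver may not return identical answers on every call, even with pinned packages. A tiny difference can grow during training, push an edge across the pruning threshold, and end as a different symbolic function. I would treat that as a real but unconfirmed risk, which ten different seeds cannot reveal.

The equation then changes once more when its constants are rounded for the paper and the spreadsheet. Rounding inside an exponential can shift predictions noticeably, and a logarithm or reciprocal can fail on an unfamiliar herd's values. The score that matters belongs to the formula advisers will actually type.

Assuming you have a few dozen herds, I would book 110 runs. Divide the herds into ten groups and rotate them, with one for testing, one for validation and eight for training. Run all ten seeds in each rotation, select on validation, and fit the linear benchmark alongside. Name beforehand the rotation that supplies the published equation, seed and test R². Report the mean and standard deviation of the ten winners' test scores as the procedure's accuracy and its spread across held-out herds.

The remaining ten runs repeat the named rotation with identical seeds in fresh containers. If the equations differ, say so and publish the saved model, since the seed will not recover it. Throughout, calculate scores from the exported formulas as they would be printed.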